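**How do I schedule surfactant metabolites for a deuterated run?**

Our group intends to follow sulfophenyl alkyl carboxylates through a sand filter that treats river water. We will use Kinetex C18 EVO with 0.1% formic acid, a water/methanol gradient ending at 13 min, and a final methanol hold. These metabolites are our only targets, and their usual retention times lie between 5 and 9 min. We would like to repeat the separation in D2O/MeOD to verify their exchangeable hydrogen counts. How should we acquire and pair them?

Your usual retention times are the right guide. Large shifts on this column concern anionic surfactants with a long apolar tail that normally elute during the methanol hold. Those can come out up to about 10 min sooner in D2O/MeOD. Your metabolites are polar at both ends, elute well inside the gradient, and show no large shift in this system. Their connection with detergents is no reason to change the schedule.

1. Run the extract in ordinary solvents and list the retention time and negative-mode m/z of each target. Where a homologue gives several isomer peaks, note the pattern so that you can recognize it again.

2. Predict the deuterated masses. Each metabolite has two exchangeable hydrogens, one on each acid group. Forming the singly charged anion removes one deuterium and leaves the other, so add 1.0063 to the ordinary m/z. For example, an ion at 327.127 should appear at 328.133.

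3. Schedule those new precursor masses at the ordinary retention times, using a 0.4 min window. For a group of isomers, cover the whole group as you normally would. Record full scans as well.

4. Equilibrate the column in the deuterated eluent and inject the extract with the same gradient. Pair the peaks by predicted mass and retention time, expecting differences of a few tenths of a minute at most.

5. Inspect any unmatched target manually. Confirm that you entered the exchanged mass, and see whether the peak lies just over the edge of its window.

6. Divide each observed mass increase by 1.0063 and add one for the deuterium lost in ionization. A result of two agrees with your assignment.

Keep the narrow windows across your 5 to 9 min range, and process the filter inlet and outlet samples with that schedule.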